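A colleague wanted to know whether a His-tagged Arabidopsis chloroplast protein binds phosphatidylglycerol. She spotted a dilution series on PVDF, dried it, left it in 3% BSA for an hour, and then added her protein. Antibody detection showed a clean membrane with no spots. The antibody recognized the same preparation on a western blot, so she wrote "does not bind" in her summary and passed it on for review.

That conclusion is premature, because blocking ahead of the protein can erase a real lipid signal. She should mix her protein at 1–5 µg/mL into fresh 3% BSA in PBS with 0.1% Tween 20, then lay a newly spotted, dried, unblocked membrane in it. After 1.5 hours of rocking at room temperature, she can wash and detect as before. Blocking and binding then happen together. As the evidence is narrow, she should include a pre-blocked strip with equal protein time and exposure, and confirm any binding using liposomes.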